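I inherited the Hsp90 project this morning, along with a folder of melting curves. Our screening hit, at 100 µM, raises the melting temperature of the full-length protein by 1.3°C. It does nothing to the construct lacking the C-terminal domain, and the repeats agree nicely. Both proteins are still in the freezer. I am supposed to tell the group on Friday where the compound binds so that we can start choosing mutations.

Weak sticking to a greasy surface can add a degree or two, and deleting that surface erases the gain. Mere detergent might therefore reproduce my curves. I need to melt both constructs with 100 µM CHAPS, matching buffer and DMSO, and subtract the vehicle values. Other labs' experience varies, and detergents can destabilize too, so I must see which way mine move and how far. If CHAPS mimics the hit, these melts establish no site. Either way, mutations wait until surface plasmon resonance shows a plateau at plausible stoichiometry.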